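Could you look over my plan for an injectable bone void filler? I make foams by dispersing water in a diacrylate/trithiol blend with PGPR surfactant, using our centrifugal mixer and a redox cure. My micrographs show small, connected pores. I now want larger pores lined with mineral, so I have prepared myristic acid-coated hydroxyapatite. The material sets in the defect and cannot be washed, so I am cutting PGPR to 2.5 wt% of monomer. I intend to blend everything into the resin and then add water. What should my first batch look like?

Change the order of addition so that the PGPR goes in just before the last portion of water. Blending it with the particles can prevent a stable emulsion, probably by altering how they wet. Adding so little to the finished emulsion preserves stability but can leave the pores closed. The intermediate timing is thought to let the particles anchor first, while the remaining water creates fresh interface for the surfactant.

1. Use a thin resin, about 6–7 cP, and sieved particles near 50 nm.
2. Check the coating by thermogravimetry. Divide the fractional mass loss at 200–600 °C by the product of myristic acid's molar mass and the powder's specific surface area. Aim for 17–38 µmol/m².
3. Disperse initiator and 8.5 wt% particles in the monomers, without PGPR, at 2,500 rpm for 2.5 minutes in your centrifugal mixer.
4. Separately dilute the PGPR with an equal mass of thiol, taken from the formulation's total.
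5. Measure enough 1% w/v calcium chloride to make about 68% of the total volume, and split it into three portions. The salt limits Ostwald ripening.
6. Add the first two portions in turn, shaking by hand in 25-second bursts until each is incorporated. The mixer that served for your PGPR foams may fail to emulsify this one.
7. Add the diluted PGPR, followed by the third portion. Shake until uniform, and cure.

Look for windows between pores by electron microscopy of a fractured piece, because a stable emulsion can still cure closed. Confirm surface mineral with alizarin red, and test cells on unwashed foam. Expect modest interconnection. Fewer particles should open it further, at some cost to cell attachment.

The timing evidence is qualitative, and results elsewhere are mixed. Check it in your resin by making early, intermediate and final additions at the same dose.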